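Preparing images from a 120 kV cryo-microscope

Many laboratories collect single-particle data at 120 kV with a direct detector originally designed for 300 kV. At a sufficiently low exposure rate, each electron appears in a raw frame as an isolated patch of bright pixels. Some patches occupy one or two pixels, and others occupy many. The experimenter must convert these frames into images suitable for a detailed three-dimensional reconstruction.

Assign small patches to their sub-pixel centroids, but divide each large patch's single count evenly, giving 1/N to each of its N pixels. In large patches, faint charge, probably from backscattering, draws the centroid away from where the electron entered. The brightest pixel marks that point better, and even division gives better maps than either because it suppresses noise from uncertain positions. Begin by treating five or more pixels as large. This boundary may vary between detectors, so check at which patch size equal-count reconstructions deteriorate sharply.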